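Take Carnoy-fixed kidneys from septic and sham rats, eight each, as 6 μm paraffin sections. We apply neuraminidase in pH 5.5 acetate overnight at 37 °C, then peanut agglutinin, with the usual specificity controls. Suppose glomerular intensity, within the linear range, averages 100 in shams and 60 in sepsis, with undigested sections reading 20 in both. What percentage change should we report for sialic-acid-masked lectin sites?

Let's start with what each section measures. Peanut agglutinin binds terminal galactose, chiefly Galβ1-3GalNAc, and a sialic acid cap blocks it. An undigested section therefore shows sites that were already exposed, while a digested section shows those plus the sites the enzyme uncovered. We want the difference, which is 100 minus 20, or 80, in shams and 60 minus 20, or 40, in sepsis. Because we are in the linear range, that subtraction is legitimate.

Before trusting it, we should ask whether a night in warm acetate could expose or remove sites without any enzyme. Acid does release sialic acid, but efficient hydrolysis needs something like pH 2 and 80 °C. At pH 5.5 and 37 °C, we expect very little. Extraction is also unlikely to matter much, since Carnoy's has precipitated the glycoproteins and the solvents used in processing have already removed most extractable lipid.

How large would a buffer effect have to be? If it added five units in both groups, we would compare 75 with 35 and get a 53% fall, which is much the same answer. To erase the difference, it would have to shift one group by 40 units relative to the other, and that is implausible under such mild conditions. The usual buffer-only control would also reveal it directly.

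So we report a 50% decrease in sialic-acid-masked peanut agglutinin sites in septic glomeruli, from 80 to 40 units, doing the subtraction for each rat. The 40% fall from 100 to 60 describes total staining after digestion, including the unchanged baseline. Since that baseline did not rise, we should describe the result as fewer masked sites, without claiming that sepsis simply removed the caps and left the underlying sugars exposed.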